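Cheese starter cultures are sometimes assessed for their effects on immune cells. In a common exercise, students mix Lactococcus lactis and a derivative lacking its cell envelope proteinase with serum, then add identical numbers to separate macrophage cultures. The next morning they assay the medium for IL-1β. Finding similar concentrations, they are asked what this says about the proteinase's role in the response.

The role remains open. Serum-opsonized mutants may be engulfed in greater numbers, offsetting a weaker effect from each. Assay cytokine and engulfment for both strains, with serum pretreatment and without. To count engulfed cells, eliminate outside bacteria with antibiotic, wash, and plate the macrophage lysate.

A difference in counts is only a lead, as bacteria can stimulate from outside and opsonization sometimes depresses IL-1β. Credit engulfment only if demonstrably blocking it in both strains reduces secretion, or if varying the inocula to equalize internal numbers exposes a mutant deficit.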